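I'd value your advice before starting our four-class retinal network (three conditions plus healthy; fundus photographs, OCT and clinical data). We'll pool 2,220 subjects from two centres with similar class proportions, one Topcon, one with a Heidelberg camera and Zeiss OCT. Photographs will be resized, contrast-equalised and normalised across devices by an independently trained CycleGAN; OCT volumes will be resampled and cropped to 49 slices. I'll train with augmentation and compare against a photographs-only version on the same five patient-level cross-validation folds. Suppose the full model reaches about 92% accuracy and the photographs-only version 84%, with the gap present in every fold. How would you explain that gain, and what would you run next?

I start with what the extra inputs can see. OCT shows layer thinning and oedema that photographs capture poorly, and clinical data add systemic context. Going from 84% to 92% halves the errors, about 180 fewer subjects misclassified, which seems plausible for complementary information.

Could the network be recognising instruments instead? Pooled cross-validation assumes future images resemble the training mixture, and OCT will retain device signatures after resampling. But to manufacture eight points, device identity would have to predict diagnosis substantially. With similar class proportions at both centres, it hardly does. Accuracy may fall on new equipment, but that doesn't explain away this paired comparison.

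I also wonder about CycleGAN. It was developed on everyday pictures, where changing texture while keeping broad shapes counts as success. Retinal diagnosis can depend on lesions a few pixels wide, which it needn't preserve. Erasing these could weaken the photographs-only baseline and let OCT compensate. However, both models receive the same photographs, and the damage would have to cause about half the baseline's errors to explain the whole gap. I think that unlikely, and a run without translation would check it.

I would read the gain as real added information from OCT and clinical data together, without yet crediting either. Next I'd run photographs plus OCT, photographs plus clinical data, and clinical data alone on the same folds, looking at which class confusions disappear. Then I'd test the frozen pipeline at a third centre before claiming it works on other equipment.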